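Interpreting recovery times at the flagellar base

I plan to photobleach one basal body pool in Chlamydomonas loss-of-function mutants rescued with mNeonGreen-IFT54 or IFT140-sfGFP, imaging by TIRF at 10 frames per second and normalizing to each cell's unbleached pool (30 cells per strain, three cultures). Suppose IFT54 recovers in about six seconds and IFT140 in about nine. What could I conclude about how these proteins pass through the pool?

Let's draw the pool as a box, with protein arriving from the cell body or returning trains, and leaving on outgoing trains or by release. At steady state, recovery tells us how quickly bleached occupants are replaced. Ten frames per second samples that comfortably, and the unbleached pool corrects for fading during imaging.

Could the tags be setting the pace? We would need one to add about three seconds to a six-second stay. But each fusion replaces a protein required to build flagella, so rescue shows that it enters working trains. A subtle effect remains possible, but with normal flagellar length and train traffic, it is an unlikely explanation for a 50% difference.

We should also ask which exit the protein takes. Recovery counts both, so these times give us an order of loading only if most molecules leave on the same trains.

We can conclude that the recovering fractions of both proteins turn over within seconds, with IFT140 staying roughly one and a half times as long as IFT54. Since trains depart roughly once a second, this fits several trains assembling at once, with IFT140 (IFT-A) recruited before IFT54 (IFT-B). That order is a reasonable model, while the difference in turnover is what we have measured.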